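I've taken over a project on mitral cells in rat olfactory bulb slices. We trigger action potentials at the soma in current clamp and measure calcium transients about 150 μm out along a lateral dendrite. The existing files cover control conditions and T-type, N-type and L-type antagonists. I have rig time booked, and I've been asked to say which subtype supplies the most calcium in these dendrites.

Most people would compute 1 − drug/control and sort the answers. That ranking holds only if each drug is selective and spares the local spike. In mouse layer-5 proximal apical dendrites, ML218 plus NNC 55-0396 cuts spike height, probably inflating the apparent T-type share. N-type block there weakens BK potassium channel activation, broadening the spike enough to increase calcium. Results aren't consistent across labs, and mitral cells could behave quite differently, so I need to test them directly.

I'll spend the rig time on voltage imaging at 150 μm, at 20 kHz with matching drug delivery, aiming for 8–10 cells per antagonist. After comparing heights, I'll align peaks and check drug-minus-control differences against prestimulus noise at 0–0.5, 0.5–1 and 1–2.5 ms.

Early widening or increased calcium means repeating the test in 1 μM iberiotoxin and calculating 1 − both/iberiotoxin, which applies to the broadened spike. A sign reversal would support BK coupling. A reduced spike means an unresolved share and a retest with a chemically unrelated antagonist.

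Meanwhile, I'll circulate unranked drug-sensitive fractions and say that spike changes may contribute.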